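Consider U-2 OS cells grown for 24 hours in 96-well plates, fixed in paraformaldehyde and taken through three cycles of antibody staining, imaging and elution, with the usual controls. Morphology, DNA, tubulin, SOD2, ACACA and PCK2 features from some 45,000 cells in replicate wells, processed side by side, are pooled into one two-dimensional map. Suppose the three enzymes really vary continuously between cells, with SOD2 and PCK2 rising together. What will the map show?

A map of this kind places cells with similar features near one another, so continuous variation should produce gradients unless something else separates the cells more strongly.

One candidate is well-to-well variation in staining, elution or imaging. To create separate islands, those shifts would have to rival the biological spread across the combined features. With replicate wells processed side by side and the usual controls, that is unlikely. Colouring the map by well should show them intermingled, and the elution controls address carryover masquerading as enzyme correlation.

The other candidate is the influence of DNA, tubulin and morphology. These can organise the map by size and cell cycle, producing G1 and G2 lobes and perhaps a small mitotic island. S-phase cells bridge the main lobes, however, and such structure would not imply discrete metabolic states.

The likeliest result is one largely connected cloud with replicates mixed and enzyme levels changing gradually across it. SOD2 and PCK2 should be high in the same region and fade together, while ACACA follows its own gradient to the extent that it varies independently. The strength of the SOD2 and PCK2 relationship is best read from the original measurements, since the projection distorts distances.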